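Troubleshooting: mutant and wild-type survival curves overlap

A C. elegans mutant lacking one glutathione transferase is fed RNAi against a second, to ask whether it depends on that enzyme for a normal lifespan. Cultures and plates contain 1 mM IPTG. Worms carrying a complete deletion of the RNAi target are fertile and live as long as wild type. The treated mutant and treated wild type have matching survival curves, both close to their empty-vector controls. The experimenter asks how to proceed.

Overlapping curves can mislead when RNAi depletes an essential function so severely that both genotypes die early, leaving no room for protection to show. That situation calls for weaker induction. Here, worms lacking the target entirely are healthy, and neither treated strain is dying early. The aim is to remove the target's function, so keep 1 mM IPTG and validate the negative result in the ordinary way. Less induction would only risk leaving more enzyme behind.

1. Sequence the insert to confirm that the clone targets the intended gene.
2. Grow fresh HT115 cultures overnight in LB containing 50 µg/mL ampicillin and 10 µg/mL tetracycline. Subculture with just ampicillin.
3. Induce with 1 mM IPTG for a set period of 2–4 hours, and seed fresh 1 mM plates at a consistent density. Prepare empty vector identically. Include a clone with a known visible phenotype to show that the plates work.
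4. Start both genotypes at the same stage. Late L4 suits a question about adult survival, while earlier feeding gives existing protein more time to decline.
5. Measure the target transcript by qRT-PCR in each genotype. It should be strongly and similarly reduced. If depletion is poor, improve it before interpreting survival.
6. Repeat the lifespan assay with all four groups. Test the treated curves against each other by log-rank, and work out each genotype's fractional loss as 1 − (mean lifespan with RNAi / mean lifespan with empty vector).

If knockdown is good and both losses remain near zero, report that the mutant shows no detectable added dependence on this enzyme under these conditions. RNAi can leave some protein, so a claim about complete absence requires the double mutant, which can be made by crossing in the existing deletion.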